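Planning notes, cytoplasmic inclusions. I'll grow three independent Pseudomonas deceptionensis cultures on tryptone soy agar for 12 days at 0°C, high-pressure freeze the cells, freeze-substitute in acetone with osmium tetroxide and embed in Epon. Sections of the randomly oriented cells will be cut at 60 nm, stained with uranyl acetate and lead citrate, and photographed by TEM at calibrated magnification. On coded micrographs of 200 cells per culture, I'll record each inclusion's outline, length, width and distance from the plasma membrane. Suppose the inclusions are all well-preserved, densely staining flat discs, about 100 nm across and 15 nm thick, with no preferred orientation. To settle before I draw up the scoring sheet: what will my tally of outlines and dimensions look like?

A TEM image is a projection through the whole section. Each outline will therefore be the shadow of whatever part of a disc lies within a 60 nm slab. Since the discs are wider than the slab is thick, both tilt and the position of the cut will affect what I see.

An edge-on disc will give a dark bar about 15 nm wide and up to 100 nm long, shorter if the section catches only its rim. A face-on disc will give a circle about 100 nm across. It will be fainter, because the beam crosses only 15 nm of inclusion, compared with up to 60 nm edge-on. Tilted discs will give ovals, truncated ovals and broad bands with soft edges.

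Random orientation doesn't make these equally common. There are many more ways to lie nearly edge-on than nearly face-on, and upright discs are more likely to be cut. Roughly a third or a little more should be within 20° of edge-on, looking like rods 15–40 nm wide. Fewer than about one in ten will be nearly round, and the rest will be intermediate. Overlooking faint profiles will favour the rods further.

So my tally will show a mixture of rods, ovals and a few circles, even though every inclusion is identical. Lengths will cluster near 100 nm with a tail of shorter fragments, while widths will run from about 15 to 100 nm, weighted towards the narrow end. All three cultures will agree, and coding the micrographs won't remove the effect.

The sheet should record length, width and contrast as continuous measurements, without treating outlines as different inclusion types. I'll estimate diameter from the longest profiles and thickness from the narrowest sharp ones, then take tilt series of a few to see bars broaden into ovals.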